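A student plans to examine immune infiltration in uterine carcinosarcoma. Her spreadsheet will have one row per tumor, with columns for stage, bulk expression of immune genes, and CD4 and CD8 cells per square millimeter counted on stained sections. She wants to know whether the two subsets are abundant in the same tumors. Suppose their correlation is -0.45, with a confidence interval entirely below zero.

Dismissing this correlation as a computational artifact would throw away a valid observation. The cancer type and the negative sign may look suspicious, but the source of the numbers settles how to read them.

**Question 1. When should a negative CD4-CD8 correlation be blamed on fitting, and does that apply here?**

The concern arises when both values are coefficients from least squares deconvolution of bulk expression. In a small minority of cancers, those estimates correlate at -0.3 or below. Uterine carcinosarcoma is one of them when TCGA RNA-seq is fitted against microarray references, and the working response is to prune the tumors' most expressed signature genes and refit.

Her values, however, are counts of stained cells in a measured area. No model divides signal between two similar references. The expression columns play no part in the densities, so deleting genes would leave the correlation exactly where it is.

**Question 2. How should she carry out the analysis?**

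She should apply the same scoring rules to all sections and review the staining controls as usual. For each subset, she divides the positive cell count by the area scored. Where a tumor has several fields, she divides their total count by their total area, so that each tumor enters once.

She then plots one density against the other to see whether a linear summary is reasonable. With x as CD4 density and y as CD8 density, she calculates

r = Σ(x − x̄)(y − ȳ) / √[Σ(x − x̄)² × Σ(y − ȳ)²].

She presents this with the plot, the number of tumors and a confidence interval. The -0.3 threshold for refitting has no role here.

**Question 3. What would the supposed result allow her to conclude?**

It would describe how the subsets are distributed among these tumors, although it would not show that either causes the other's scarcity. She should keep the result and report a moderate inverse association between CD4 and CD8 cell densities.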